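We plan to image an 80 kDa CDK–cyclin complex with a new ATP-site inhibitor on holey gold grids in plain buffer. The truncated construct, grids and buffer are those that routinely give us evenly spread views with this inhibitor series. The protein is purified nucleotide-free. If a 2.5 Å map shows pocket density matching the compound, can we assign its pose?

Best answer. Leftover ATP is the obvious rival explanation, but your protein carries no nucleotide. The setup does resemble one in which averaging misleads: small kinase–cyclin particles can share one orientation, probably by sticking to the air–water surface, so that ligand density smears along that view.

That distortion requires a shortage of viewing angles, and your construct already supplies them under these conditions. A lysine-rich peptide additive is useful for biased samples, but should be skipped when views are adequate. Freeze as usual, collect untilted, and fit the compound with normal validation. If its shape and contacts agree with the density, you can report the pose.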